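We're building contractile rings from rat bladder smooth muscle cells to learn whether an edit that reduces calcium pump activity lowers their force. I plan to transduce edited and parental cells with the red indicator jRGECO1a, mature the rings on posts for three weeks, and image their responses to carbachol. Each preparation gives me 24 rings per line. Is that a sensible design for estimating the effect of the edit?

Give the indicator to only eight rings per line. Give another eight dose-matched empty vector, leave eight untransduced, and repeat over independent preparations.

The reason is that jRGECO1a binds calcium during all three weeks. That could shelter pump-deficient cells from damage yet hinder parental cells, making the edit look mild despite identical expression. This is a concern borrowed from GCaMP in heart tissue, so you need to establish whether it applies here.

Keep age, carbachol and external calcium identical. In each set, divide mean edited force by mean parental force to get R. Quote the untransduced 1 − R as the edit's effect, and use the empty-vector rings to spot viral effects.

Then estimate R(indicator) / R(empty vector), with confidence limits from the line-by-vector interaction on log force, adjusted for preparation. A result above one points to hidden weakness. Look at the unnormalized forces to see which line shifted.

Confirm calcium findings with brief Fura-2 loading of indicator-free cells. You can simplify the design once those limits exclude any important distortion.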